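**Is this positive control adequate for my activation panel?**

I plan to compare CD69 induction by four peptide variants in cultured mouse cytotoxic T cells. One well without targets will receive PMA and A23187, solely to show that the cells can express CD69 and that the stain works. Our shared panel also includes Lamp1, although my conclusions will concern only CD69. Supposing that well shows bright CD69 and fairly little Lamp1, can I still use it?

Yes, you can. Modest Lamp1 becomes a problem when someone treats these drugs as a complete degranulation stimulus and blames the granules for a failed rescue. Robust degranulation against ICAM-bearing targets still needs antigen and LFA-1, and because results differ among labs, that use calls for comparing drugs alone with drugs plus targets.

Your well only has to demonstrate CD69 induction, which the drugs drive strongly without targets. Its Lamp1 level has no bearing on your peptide comparison. Confirm that CD69 rises above unstimulated cells, and keep the control as planned.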